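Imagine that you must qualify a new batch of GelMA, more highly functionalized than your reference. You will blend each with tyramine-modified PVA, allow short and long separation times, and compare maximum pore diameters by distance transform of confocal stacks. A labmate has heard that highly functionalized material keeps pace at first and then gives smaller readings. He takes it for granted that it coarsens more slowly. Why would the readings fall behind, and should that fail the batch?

He has the pattern right. But after long separation, that kind of blend has matrix droplets trapped in its pores, and the automated diameter also falls below what you measure by hand. The transform stops at the first matrix it meets. Put a droplet of diameter d in the middle of a spherical pore of diameter D, and you get (D − d)/2, with flawless segmentation.

Does that explain the whole gap between blends? Quite likely, though hand measurements could read large enough to mask a bit of real slowing.

So open the coarsest stacks from both batches and look for islands, scrolling up and down to rule out struts. If you find none, keep your numbers. If you find some, measure those pores wall to wall, mark the values as estimates, and include droplet-free controls. You can also try filling islands enclosed in 3D in copies of every mask, then rerunning. Check that against your hand measurements, because droplets cut by the stack edge stay unfilled.

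Then pass or fail the batch on the remeasured pores.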